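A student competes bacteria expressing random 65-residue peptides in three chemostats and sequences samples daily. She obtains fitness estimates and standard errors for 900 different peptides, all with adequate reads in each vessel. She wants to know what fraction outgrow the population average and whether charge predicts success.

Question 1: Why might 900 overstate her sample size?

Near-identical relatives can pass read filters in every vessel. One family could contribute a fifth of the peptides, distorting estimates and narrowing intervals.

Question 2: How can she tell?

She should count pairwise residue mismatches, cluster by single linkage, and choose a cutoff where membership is stable.

Question 3: What should she then calculate?

She should take each family's most precisely measured member and compute the fraction rising significantly, with its interval, from those alone. The charge regression needs family as a random effect.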